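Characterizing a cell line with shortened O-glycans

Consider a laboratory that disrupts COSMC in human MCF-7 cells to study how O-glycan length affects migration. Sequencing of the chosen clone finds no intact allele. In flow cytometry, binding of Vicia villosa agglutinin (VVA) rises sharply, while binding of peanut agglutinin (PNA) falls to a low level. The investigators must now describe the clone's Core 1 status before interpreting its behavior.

A complete gene knockout need not produce a complete loss of the glycan. COSMC is a chaperone, and the enzyme it serves, C1GALT1, is still encoded in these cells. The homolog COSMC2, originally regarded as a pseudogene, appears to do the same job poorly. Weak PNA binding may therefore reflect continued Core 1 synthesis. Five steps help to decide.

First, treat all samples with neuraminidase, because sialic acid conceals Core 1, and repeat both stains. Abundant Tn, detected by VVA, can coexist with a small amount of Core 1.

Second, establish background. Omit the lectin from one tube and add competing sugar to another, remembering that competition also blocks binding to other glycans. The most informative control is a C1GALT1 knockout in MCF-7, which reveals binding unrelated to Core 1.

Third, acquire all samples at identical settings sensitive enough to separate dim cells from that control. Compute residual staining as (knockout − background) / (wild type − background). The ratio describes lectin binding and does not give the proportion of glycans extended.

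Fourth, inspect the histogram. A small peak at wild-type brightness points to a mixed population, whereas a modest shift of the whole population suggests compensation or cross-reactivity.

Fifth, disrupt COSMC2 in the clone, choosing guides and genotyping primers that discriminate between the two genes. Disappearance of the shift implicates the backup chaperone. Conversely, introducing COSMC2 into PNA-negative cells lacking COSMC should restore part of the signal.

Compensation has been inferred from lectin staining in only a few lines and is not expected where COSMC2 is unexpressed. Amounts of Core 1 and its carrier proteins require mass spectrometry. Until the controls are done, describe Core 1 as "strongly reduced," noting possible COSMC2-supported synthesis. When absence is essential, remove C1GALT1 or both chaperones and confirm the phenotype.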